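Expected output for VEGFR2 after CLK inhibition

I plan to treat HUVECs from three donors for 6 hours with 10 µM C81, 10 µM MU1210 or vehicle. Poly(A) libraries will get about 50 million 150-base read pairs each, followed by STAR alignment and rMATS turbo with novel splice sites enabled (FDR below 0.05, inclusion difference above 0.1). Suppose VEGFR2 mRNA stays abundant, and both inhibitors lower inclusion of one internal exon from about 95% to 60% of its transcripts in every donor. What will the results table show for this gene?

The rMATS inclusion estimate comes from length-normalised counts of reads supporting exon inclusion or skipping. Detection therefore depends on junction coverage. VEGFR2 is well expressed in HUVECs and stays abundant here, so 50 million long read pairs should give roughly hundreds of reads per junction. Coverage would have to fall to a few tens or fewer to obscure a 35-point shift.

An unannotated skipping junction should not hide the event, since STAR discovers junctions and rMATS can build events from them. Nonsense-mediated decay and older transcripts could dilute a splicing change, but the stated 60% already describes the RNA present. Poly(A) selection may reduce 5′ coverage, although only modestly with intact RNA. Reduced expression alone would not create skipping reads, and without a splicing change all groups would remain near 0.95.

The skipped-exon table should therefore list VEGFR2, under the symbol KDR, as significant for both inhibitors. Inclusion should be about 0.95 for vehicle and 0.60 after treatment in each donor, with FDR well below 0.05. The inclusion difference will be about +0.35 if vehicle is sample 1, or −0.35 if the order is reversed, so the 0.1 cutoff should be applied to its absolute value.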